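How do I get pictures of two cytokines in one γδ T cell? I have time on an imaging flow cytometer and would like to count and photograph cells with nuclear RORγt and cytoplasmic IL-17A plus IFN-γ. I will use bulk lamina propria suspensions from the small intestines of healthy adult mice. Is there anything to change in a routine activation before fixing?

Yes, add an IL-23 step, or your gallery will be almost empty. RORγt+ γδ T cells from this tissue produce IFN-γ when IL-23 comes before PMA/ionomycin, whereas PMA/ionomycin or anti-CD3 by itself elicits next to none. Priming with IL-12 at 20 ng/ml gives fewer of the very double producers you want to photograph.

Start the bulk suspension in IL-23 at 40 ng/ml. At 3 hours, add 50 ng/ml PMA, 750 ng/ml ionomycin and monensin. At 6.5 hours, collect the cells for staining and imaging.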